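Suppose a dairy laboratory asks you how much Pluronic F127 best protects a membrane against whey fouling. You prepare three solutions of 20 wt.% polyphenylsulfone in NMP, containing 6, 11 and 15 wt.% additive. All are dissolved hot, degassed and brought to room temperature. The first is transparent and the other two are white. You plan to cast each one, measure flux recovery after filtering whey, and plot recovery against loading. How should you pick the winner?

A quick ranking would confuse additive loading with the effects of casting an already separated liquid. The two richer mixtures are two-phase from 20 °C until NMP boils, so warming cannot rescue them. Seal them, cool them to around −16 °C, and bring them back only to room temperature. Try a night in the freezer, lengthening it if they remain hazy, since no duration is established. They become clear and are slow to separate again. Cast without delay on unheated plates, and compare fouling only among membranes made from transparent solutions.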